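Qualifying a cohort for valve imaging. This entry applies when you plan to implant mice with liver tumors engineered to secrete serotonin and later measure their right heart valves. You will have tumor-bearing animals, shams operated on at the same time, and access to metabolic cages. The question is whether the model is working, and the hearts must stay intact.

Urinary 5-HIAA can remain near sham levels in such mice even as the valves enlarge.

1. Collect 24-hour urine from each mouse, which spares the heart.
2. Assay serotonin as well as 5-HIAA and creatinine, because 5-HIAA alone can fail a working cohort.
3. Compare log(serotonin/creatinine) with the concurrent shams. Creatinine corrects for urine dilution.
4. Check both markers in about seven mice per group, because results differ between labs.
5. Retain 5-HIAA if it rises clearly and reproducibly. If serotonin alone distinguishes the groups, lead with it and report both.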